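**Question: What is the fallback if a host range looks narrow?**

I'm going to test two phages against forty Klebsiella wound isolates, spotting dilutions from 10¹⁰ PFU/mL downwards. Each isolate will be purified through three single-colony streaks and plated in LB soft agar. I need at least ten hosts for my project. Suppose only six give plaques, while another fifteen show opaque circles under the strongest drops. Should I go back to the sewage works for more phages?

**Best answer:**

Many people would blame opaque circles on mixed cultures, but three rounds of streaking make that unlikely. Look at what else a sample must do to earn a positive score. If passing takes more than the capacity you're measuring, some capable subjects fail. Rats recovering from spinal injury, for example, may decline to grip a rotating rod, and counting those trials as zeros understates what they can do.

For your phages, the capacity is replication, and the further task is to advance through agar while the lawn is still young. Six could be an undercount, and you might abandon useful phages. Still, circles can also come from capsule-degrading enzymes or abortive infection, so you can't claim all fifteen.

Those fifteen would be undetermined, and I'd settle them before collecting anything. For each phage and isolate pair, infect exponential-phase broth at 0.1 phage per cell, a dose low enough for progeny to stand out. Take a starting titre, shake for 24 hours at 37 °C, remove the cells and titrate on the propagation strain. Run phage-only and isolate-only controls, and do everything twice in duplicate. Probably only a minority will amplify, but count each reproducible rise beyond error and control drift as a host identified in broth.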